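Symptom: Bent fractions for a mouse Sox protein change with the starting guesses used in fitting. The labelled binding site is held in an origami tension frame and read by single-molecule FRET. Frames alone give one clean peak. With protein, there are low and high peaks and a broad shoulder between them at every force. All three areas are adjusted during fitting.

The shoulder has been seen only where protein and origami coexist, so it may be background whose floating area absorbs real signal. Run the same labelled site with Sox as a plain duplex under matched conditions, and test a cut-spring frame. If the duplex lacks the shoulder but frames retain it across forces, sequences and proteins, lock its area using well-resolved, normalised histograms. Refit, check residuals and divide the bent area by the bent plus unbent areas. If the duplex shows it, or it follows force or added factors, leave it free and investigate.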